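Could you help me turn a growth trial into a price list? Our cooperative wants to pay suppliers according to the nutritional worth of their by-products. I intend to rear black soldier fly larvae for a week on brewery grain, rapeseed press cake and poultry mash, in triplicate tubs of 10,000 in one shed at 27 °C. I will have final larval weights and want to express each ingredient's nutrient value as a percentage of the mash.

Those percentages could penalise a supplier for something other than nutrients. Tubs sharing a shed can be more than 20 °C apart inside at midweek and similar by the end. Measure each tub's centre and edge every day from loading, and plot the readings beside sampled larval weights. Whether heat holds larvae back on brewery grain is unsettled, as its fibre might retain warmth while also being indigestible. Calculate nutrient scores only where ingredients differ in temperature no more than their triplicates. Otherwise, price on yield under your production conditions, stating that it reflects feed and self-heating together.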